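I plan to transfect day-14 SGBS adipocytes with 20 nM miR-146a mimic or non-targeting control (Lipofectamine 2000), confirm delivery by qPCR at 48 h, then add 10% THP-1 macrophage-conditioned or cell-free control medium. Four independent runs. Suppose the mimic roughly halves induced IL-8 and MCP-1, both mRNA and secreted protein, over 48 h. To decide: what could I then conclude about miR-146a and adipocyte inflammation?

A mimic loads into Argonaute and represses the miRNA's targets, which for miR-146a include the NF-κB signalling components IRAK1 and TRAF6. In non-dividing adipocytes, this should last through the stimulation. Lipofectamine and duplex RNA can themselves affect cytokines, but the non-targeting control shares both, so they would not explain the difference.

A consistent halving of mRNA and protein across four runs would therefore show that raising miR-146a dampens the IL-8 and MCP-1 response of SGBS adipocytes to macrophage-derived factors. That is a sound gain-of-function result supporting an anti-inflammatory role. Whether endogenous miR-146a normally provides this restraint is a separate question, for an inhibitor experiment.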